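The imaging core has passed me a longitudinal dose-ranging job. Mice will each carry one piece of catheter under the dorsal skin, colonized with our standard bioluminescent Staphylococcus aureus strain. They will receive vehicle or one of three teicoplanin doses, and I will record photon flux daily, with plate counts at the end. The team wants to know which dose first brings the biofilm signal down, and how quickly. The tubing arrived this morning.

My camera will collect light from bacteria inside the tube whether or not teicoplanin reaches them. That worries me, because a subcutaneous tube carries no flow and gets clogged with host tissue and immune cells. A protected population could keep glowing at every dose, flattening the curves and making the drug seem weak. Terminal plating would repeat the error, since sonication recovers those same cells.

The fix therefore belongs at the bench. I will cut matching 1 cm pieces, divide them lengthwise, and only then colonize them. Each will go in with its exposed channel facing down onto the underlying tissue, however tempting it is to point the biofilm at the camera. I will verify that position in every group before closure and again at necropsy, when I will also look for plugs.

There is little evidence on the size of this effect, so I will first try vehicle and the top dose on both whole and divided pieces. A larger drop on divided pieces would suggest restricted access. Whichever dose succeeds, I cannot assume it would clear a closed device.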